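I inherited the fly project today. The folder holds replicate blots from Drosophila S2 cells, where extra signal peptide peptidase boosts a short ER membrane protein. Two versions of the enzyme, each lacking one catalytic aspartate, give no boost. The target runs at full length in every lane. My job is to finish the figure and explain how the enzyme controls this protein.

What catches my eye is that a protease makes an intact protein more plentiful. It might destroy something that removes the target, but it might simply hold the target out of harm's way. If that grip needs the aspartates, both existing mutants would fail even though cutting was irrelevant.

So I need a dead enzyme with its aspartates in place. I'll try several PAL-motif substitutions and keep one with normal expression and localization that leaves a known substrate uncut. A cleavage-competent change near an aspartate will control for local disturbance.

For each construct I'll calculate R = (mutant − vector)/(wild type − vector) from normalized levels, with a confidence interval. I'll also pull down the target and measure bound enzyme per amount recovered.

If the PAL version binds and gives R near one while the aspartate versions let go, I'll favor protective binding. If every dead version loses the boost, retained binding points to proteolysis, and lost binding leaves me undecided.

The precedent is a single overexpressed pair, so I won't assume flies behave alike. I'll check mRNA and turnover before writing "stabilizes."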